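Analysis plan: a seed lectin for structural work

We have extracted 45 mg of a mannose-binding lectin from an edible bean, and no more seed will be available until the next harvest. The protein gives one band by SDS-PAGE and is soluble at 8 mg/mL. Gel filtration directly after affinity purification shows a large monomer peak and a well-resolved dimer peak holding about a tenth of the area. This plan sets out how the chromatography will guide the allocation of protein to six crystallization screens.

Hold a third to a half of the lectin at 4 °C and 8 mg/mL for a second gel filtration several days later. The first trace may be far from equilibrium, and a minor dimer can become the major species. Allocating by today's areas could exclude the only form that crystallizes.

The remainder will be fractionated and screened immediately, with the valley discarded. We will inject equal volumes of the reserve daily for at least three days and calculate dimer area / (dimer area + monomer area). At the plateau, we will separate the reserve, concentrate each pool and set all six screens at once, matching mg/mL and temperature. Surplus will be flash-frozen promptly.

Ageing will end early if the ratio proves constant, void material grows or recovery falls. Reducing and nonreducing gels will check for clipping and disulfide linkage.

Isolated pools will be rerun after one and three days. Even if each regenerates the other, they will stay apart, since one may crystallize only while fresh. Evidence for this approach is limited, so our own time course and paired screens will decide which form we pursue.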